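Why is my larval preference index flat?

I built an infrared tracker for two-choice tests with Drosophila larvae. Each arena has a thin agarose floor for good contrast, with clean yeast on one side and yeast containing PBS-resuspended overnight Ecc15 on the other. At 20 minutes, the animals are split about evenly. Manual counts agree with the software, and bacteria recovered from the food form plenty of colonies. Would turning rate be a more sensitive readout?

Best answer: Change the floor first, because it is part of the stimulus. Larvae readily leave Ecc15-laced yeast on nutrient agar but stay on agarose. The likely reason is that stationary-phase cells need fresh nutrients to make the aversive cue, and yeast paste is not enough. That explanation is inferred, and the cue is unidentified. Your colonies show only that the cells are alive.

Cast the whole floor from LB or apple-juice agar and readjust your background subtraction. Mix 100 µL of bacteria at OD600 200 into 0.5 g of yeast, lay down 100 µL patches, and leave them for 30 minutes at room temperature before adding larvae. Run an agarose arena alongside with the same mixture to check the effect in your rig. On nutrient floors, also test clean yeast, heat-killed Ecc15 and harmless E. coli at matched density. Larvae should stay on all three.

Then record in darkness for 2.5 hours. Larvae enter contaminated food before rejecting it, so even on the right floor, preference can be missing at 20 minutes and clear at 120.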